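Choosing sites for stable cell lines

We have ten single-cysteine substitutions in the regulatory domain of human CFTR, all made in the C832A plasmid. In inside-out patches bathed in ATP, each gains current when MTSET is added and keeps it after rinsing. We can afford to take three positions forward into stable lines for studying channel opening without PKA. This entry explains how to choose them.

Record unmutated C832A with MTSET, and shortlist only positions that significantly outperform it. This parent retains native cysteines, and cytoplasmic MTSET raises its current roughly two- to threefold with or without PKA. A lasting tripling could therefore earn an irrelevant position months of cell culture.

1. Measure the parent first, then handle every mutant identically. Results differ between labs and the evidence is limited, so the benchmark must come from our own rig.
2. Collect at least three minutes in 1 mM ATP without PKA. This small current is your denominator and needs careful measurement.
3. Apply 50 µM MTSET to a plateau, then check whether more adds anything. Incomplete reaction could hide a good candidate.
4. Rinse with ATP present to remove free reagent. Give no credit for persistence, since the parent's rise also persists.
5. Add 75 nM PKA and record the plateau to obtain an activated reference.
6. Subtract leak, then calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA). Keep both, because tiny baselines make F noisy, while general potentiation should roughly cancel in A.
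7. Test each mutant's F against the parent's. Responsive sites may rise ten- to twentyfold, although that is no cutoff. If only one qualifies, advance only one.
8. Apply MTSET after PKA in fresh patches. An advantage over the parent that appears only before PKA supports relief of inhibition, without excluding direct stimulation.
9. Test alanine and lysine versions for PKA-independent activity before making lines. Alanine probes the native side chain, whereas lysine mimics the adduct, though its effect need not come from charge.

Do not break ties with MTSES. Even 50 µM can inhibit this parent strongly and irreversibly, leaving no dependable reference. Confirm that on a spare parent patch.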